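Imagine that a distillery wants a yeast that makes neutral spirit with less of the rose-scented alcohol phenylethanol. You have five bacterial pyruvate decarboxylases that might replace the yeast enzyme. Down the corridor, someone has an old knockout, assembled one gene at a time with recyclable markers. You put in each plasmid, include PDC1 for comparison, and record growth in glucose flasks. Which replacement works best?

Suppose they all match PDC1. It is tempting to celebrate, but cars behind a tractor all travel at one speed, whatever their engines. An unnoticed defect in that knockout can be the tractor, and your positive control is stuck behind it too.

So ask how fast the unmodified parent grows in the same medium. Plot log OD against time for the parent, the PDC1 rescue and an empty-vector control, and take the exponential slopes. Rescue divided by parent is your recovery. Low recovery with tied candidates makes the host suspect. The evidence is too thin for a universal threshold, so check whether a fresh host does better.

Using Cas9 in the distillery background, delete PDC5, PDC6 and, because aroma matters, ARO10. Keep THI3. Remove PDC1 last, feed the cells ethanol and glycerol, and cure the guide plasmids. Now repeat the controls and all five candidates. If they still tie, extract assays will tell you whether their activities really match. Finally, measure ethanol and aromatic alcohols, because a slower strain might make the better spirit.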